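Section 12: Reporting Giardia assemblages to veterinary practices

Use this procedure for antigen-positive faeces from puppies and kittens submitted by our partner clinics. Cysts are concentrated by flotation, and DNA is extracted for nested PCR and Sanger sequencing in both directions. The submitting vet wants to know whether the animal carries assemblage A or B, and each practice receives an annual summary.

Different PCRs favour different assemblages in a mixed infection. Both 18S and β-giardin often miss B, even when their traces are clean and agree.

1. Run 18S, β-giardin and GDH on every submission. GDH amplifies less often but can uncover hidden B. The 18S fragment must include the 5′ positions that identify F.
2. Log all assemblages seen, because disagreement probably indicates co-infection. Repeat unexpected findings, as contamination and recombination are alternatives.
3. Report "yes" for reliable A or B at any locus. This establishes carriage without proving transmission.
4. Report "undetermined" for C, D or F from 18S and β-giardin alone, because B remains unexcluded. Repeat failed GDH reactions or try assemblage-specific PCR.
5. Report "none detected" only after assays capable of revealing A and B in mixtures have succeeded.
6. Review each assay by assemblage and host species, dividing its detections by detections from any assay. Shared misses inflate this ratio and published evidence is thin, so test prepared mixtures too.
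7. Give annual frequency as a minimum, with the undetermined count, since some carriers go unseen.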